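A large change in one component becomes a small change when unchanging components are counted with it. In mice with Fabry disease, enzyme treatment lowers one class of a stored kidney lipid but barely touches its hydroxylated forms. Measuring the total therefore makes treatments of quite different potency look nearly alike.

Similarly, people watching a rubber hand brushed beside their own can feel that they own both and are touched on both. A wrong-sided rubber hand weakens ownership while touch ratings seem to stay high, so averaging the ratings blurs the effect.

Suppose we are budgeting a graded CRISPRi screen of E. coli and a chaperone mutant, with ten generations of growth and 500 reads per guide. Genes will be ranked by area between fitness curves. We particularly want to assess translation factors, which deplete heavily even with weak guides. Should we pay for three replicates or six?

Replication depends on effect size, and here the score itself shrinks the effect. Stronger guides leave both strains at the fitness floor, contributing as little contrast as resistant lipid or touch ratings. A gap of 0.5 across a tenth of the range averages just 0.05, which even six replicates might miss.

Settle the analysis first. Area still suits genes with gradual responses, so retain it, but also compare fitted fitness at zero predicted strength, without forcing either curve through zero. Report the union of both hit lists. Then use pilot variation in both scores to choose the replicate number, allowing for both sets of tests.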